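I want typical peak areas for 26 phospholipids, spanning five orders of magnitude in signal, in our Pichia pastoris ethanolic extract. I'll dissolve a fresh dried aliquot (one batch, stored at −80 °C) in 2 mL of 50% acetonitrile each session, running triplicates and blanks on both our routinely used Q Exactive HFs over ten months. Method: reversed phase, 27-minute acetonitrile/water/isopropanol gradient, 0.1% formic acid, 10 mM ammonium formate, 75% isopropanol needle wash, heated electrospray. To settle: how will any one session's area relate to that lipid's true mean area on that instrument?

Any one session's area may lie well above or below that instrument's long-term mean, by much more than its triplicates suggest. As a rough expectation, differences of tens of percent will be common, and twofold or more is plausible.

The aliquots should be similar, since they come from one dried, frozen batch. The question is whether the instrument's response stays constant, and over ten months of routine use it is unlikely to. Deposits accumulate on the spray needle, transfer tube and entrance optics, reducing ion transmission, and cleaning restores it. Areas will therefore tend to decline between cleanings and jump afterwards, with spray position, solvents and column condition adding further variation. Each instrument will have its own history.

Nothing in the plan corrects this. Triplicates share the same source condition, so they can agree closely while all being low. Blanks reveal background, and the needle wash limits autosampler carryover, but neither measures sensitivity. Many lipids will move together, so the broad ranking across five orders of magnitude should survive, although the weakest may disappear in poor sessions.

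I'll report each lipid's mean and between-session spread separately for each instrument, treating sessions as the replicates and recording non-detections. I'll also log cleaning dates and plot areas against them. For comparisons between dates, I'll add labelled standards for each lipid class and use area ratios, keeping raw areas as a record of instrument performance.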